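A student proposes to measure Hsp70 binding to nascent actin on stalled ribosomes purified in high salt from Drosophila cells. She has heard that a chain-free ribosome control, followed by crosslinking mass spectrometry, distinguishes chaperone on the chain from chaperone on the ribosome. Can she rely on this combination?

The salt wash deserves attention, since it can remove small subunits while leaving chaperone behind. Without controls, ribosome-bound chaperone is credited to the chain. Human luciferase complexes, for instance, retain Hsp70 at eL24, and fly ribosomes might too. Equal Hsp70 per 60S on identically washed empty subunits is good, though indirect, evidence of background. Crosslinking is one serviceable follow-up, more convincing when it finds a contact than when it misses one. She should run the control first, check both subunits, and claim actin binding on length-dependent occupancy with direct links.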